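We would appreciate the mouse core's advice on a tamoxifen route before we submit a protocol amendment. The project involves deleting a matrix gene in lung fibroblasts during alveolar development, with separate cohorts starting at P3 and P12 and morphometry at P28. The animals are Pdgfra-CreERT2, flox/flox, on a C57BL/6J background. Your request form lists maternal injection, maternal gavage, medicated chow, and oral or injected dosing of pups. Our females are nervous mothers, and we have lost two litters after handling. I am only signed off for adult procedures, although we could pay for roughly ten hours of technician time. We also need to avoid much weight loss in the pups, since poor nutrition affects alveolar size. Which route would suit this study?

We recommend oral dosing of the pups by our technician for both cohorts. It gives a defined dose and start date, whereas milk transfer varies with age and litter size.

1. Pilot 50 mg/kg daily on P3 to P5 or P12 to P14. At 10 mg/mL in corn oil, that is 5 µL per gram, fed slowly from a pipette tip.
2. Use experienced dams, move the dam out first, rub gloves in bedding, keep pups warm and return them within minutes.
3. Weigh pups at each dose and twice weekly afterward. Dose Cre-negative littermates too, since tamoxifen itself can affect growth and alveoli.
4. Confirm comparable deletion of your gene in sorted lung fibroblasts from one litter per age, and reduce the dose if growth lags. Use a calibrated PCR assay for the recombined junction, since excised DNA can persist and make the floxed exon look undeleted.

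At about 20 minutes per visit, ten hours covers roughly eight litters, including the pilot, plus two hours toward your own sign-off.

Include pup injection in the amendment as a fallback for unreliable swallowing (intragastric at P3, intraperitoneal at P12), along with fostering to CD-1 dams. Maternal gavage or injection is a reserve for P3 if pup handling still costs litters, but is likely to give too little deletion at P12. We would avoid chow because it reduces food intake and would confound your morphometry.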